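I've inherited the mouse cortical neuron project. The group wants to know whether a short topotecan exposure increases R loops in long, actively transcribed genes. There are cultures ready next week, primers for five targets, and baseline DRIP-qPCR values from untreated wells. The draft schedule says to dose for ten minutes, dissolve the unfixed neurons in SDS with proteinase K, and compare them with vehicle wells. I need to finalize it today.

What state will the DNA be in when the detergent hits? Topotecan reversibly traps Top1 partway through its reaction, so these genes will contain cut strands. SDS would destroy the enzyme's chance to close them, and neighboring hybrids could unwind during purification. That loss would fall mainly on treated neurons, making a real response look weak or absent.

I'll let them reseal first. After dosing, I'll aspirate, rinse gently with PBS, and give them 15 minutes at 37°C in warm, drug-free conditioned medium. Then I'll aspirate and scrape into room-temperature lysis buffer. Vehicle wells get the same schedule. I'll add a hybrid spike-in before pulldown, normalize percent input to it, and take treated over vehicle, though that cannot correct earlier losses.

I'm borrowing this interval from camptothecin in human cancer cells, and the role of nicks is unproven. My pilot will therefore compare zero and 15 minutes of recovery, with parallel wells to check that protein-linked DNA returns near baseline. Any claim about minute ten itself will need crosslinked R-ChIP.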